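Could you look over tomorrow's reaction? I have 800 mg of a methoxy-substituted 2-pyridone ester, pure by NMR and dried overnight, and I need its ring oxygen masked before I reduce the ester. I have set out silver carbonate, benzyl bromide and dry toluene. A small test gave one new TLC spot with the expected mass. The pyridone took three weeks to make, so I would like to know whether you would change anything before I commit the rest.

Keep your conditions. Silver's preference for oxygen becomes unreliable with chloromethyl ethyl ether, which can end up wholly on the nitrogen of a methoxy pyridone. That is when I would move to DIPEA in DMF. Your electrophile is benzyl bromide, an ordinary alkyl halide, so the standard rule applies.

Scale up at the proportions you tested, shield the flask from light, and follow conversion by TLC. Filter the silver salts through Celite and purify on silica. Once routine proton and carbon spectra agree with the O-benzyl ether, carry on to the reduction.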